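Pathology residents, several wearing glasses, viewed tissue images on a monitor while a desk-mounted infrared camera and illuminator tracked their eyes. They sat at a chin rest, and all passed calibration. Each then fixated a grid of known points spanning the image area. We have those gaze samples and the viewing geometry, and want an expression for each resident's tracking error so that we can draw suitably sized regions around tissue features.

The standard approach is to calibrate, then measure error in whoever passes. Its weakness is that fixable setup failures can remove people from the sample, as when glasses press a Vive Pro Eye's rubber flaps over its illuminators. Here the illuminator sits on a desk, with no flaps for frames to move, and everyone passed. The standard calculation therefore applies.

An eye at position E fixating a point T looks along t = (T − E)/|T − E|. The tracker reports a unit direction g, which differs from t through calibration offset and noise. Since the dot product of unit vectors is the cosine of their separation, each sample has error θ = arccos(g · t).

Eyes take time to land, so omit each point's first 0.5 seconds and retain the next 1 second, checking for frozen values. For n samples from one eye:

Accuracy is A = Σθ/n.

Precision is S = √[Σ(θ − A)²/(n − 1)].

Calculate both for each resident and grid point, and size the regions accordingly. Any optical effect of glasses is already included in these measured errors.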